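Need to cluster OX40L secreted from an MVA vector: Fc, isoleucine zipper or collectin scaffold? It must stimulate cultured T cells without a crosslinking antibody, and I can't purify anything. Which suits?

Use the collectin scaffold, specifically surfactant protein D. OX40 signals well only when several ligand trimers are held together, and SP-D assembles four or more by itself, so it can work in crude supernatant. An isoleucine zipper gives single trimers that usually still need crosslinking. Fc fusions can form active hexamers, but assembly varies and activity may depend on cells bearing Fc receptors.

1. Build a signal peptide, FLAG tag, SP-D without its lectin domain, a short flexible linker and the OX40L ectodomain, in that order. Keep SP-D's N-terminal cysteines, which join the arms, and match the ligand to your T-cell species. Build a collagen-free virus alongside, retaining the N-terminal peptide, coiled coil and linker. Collagen-containing SP-D fusions can win a plasmid screen yet express poorly from the vaccinia genome, though this is untested for OX40L or MVA.
2. Use the mH5 promoter and silently remove vaccinia early terminators (T5NT). Break up repeats and long G or C runs in the collagen coding region to help stability.
3. Infect BHK-21 cells at a matched MOI of 2 to 5 and collect at 48 h in low-serum medium. Include 50 µg/ml fresh ascorbate to support collagen folding.
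4. Clarify and filter at 0.1 µm, since MVA can infect activated T cells and coarser filters let it through. Check residual infectivity, blot before and after filtration for losses, and freeze aliquots at −80 °C.
5. Test threefold dilutions, starting at 25% supernatant, with suboptimal coated anti-CD3 at roughly 0.1 to 1 µg/ml. Read IL-2 at 48 h or proliferation at three to four days, against identically treated parental MVA supernatant. Choose the virus giving more activity per volume.

Resting conventional T cells have little OX40, so preactivating them for 24 to 48 h often gives a clearer response. In the pilot, I'd also include one diagnostic well with crosslinked anti-FLAG. A large boost means the ligand is functional but poorly clustered, while a faint band with little boost suggests concentrating the supernatant first.

If both SP-D versions assemble or secrete poorly, switch to Fc, zipper and OX40L combined in one chain. That gives a more defined hexamer, and it is also the better choice if you later want protein A purification.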